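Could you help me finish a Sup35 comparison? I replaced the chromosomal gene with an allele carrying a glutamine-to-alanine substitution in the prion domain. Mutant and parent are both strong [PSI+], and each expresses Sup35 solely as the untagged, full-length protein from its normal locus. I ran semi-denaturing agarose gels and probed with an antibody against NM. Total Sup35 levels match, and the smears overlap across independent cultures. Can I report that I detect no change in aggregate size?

These smears arise because Sup35 polymers survive SDS at mild temperatures and separate by size in agarose, with larger ones moving more slowly. Overlapping smears therefore indicate similar size distributions in the cells you lysed.

That reading can misrepresent a mutation when the cells also make a tagged NM fragment, which joins the polymers and can erase a difference even at single copy. Your cells make only full-length, untagged Sup35, and the NM antibody meets it after transfer. You already have the direct comparison, so go ahead as follows.

1. Use blots on which parent and mutant were prepared together and run on the same gel. Migration varies enough between gels to confuse a small comparison.

2. Choose unsaturated exposures, subtract the background, and plot signal against migration distance for each lane. Normalize each trace to its total polymer signal.

3. Compare the midpoints and widths of the traces across your independent cultures. Show the variation between cultures so readers can judge how small a shift you could have seen.

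4. Include the blot showing equal total Sup35, and state the strain background and prion variant.

5. Write that the substitution caused no detectable change in the size of SDS-resistant aggregates under these conditions.

That answers your question with the strains you have. A gel can miss a subtle defect, so if you also want to say that fragmentation is normal, add an independent check. Grow the same strains in 3 mM guanidine hydrochloride for about 12 hours, stopping before they are cured, then wash it out and count heritable seeds during recovery. Similar recovery rates would support that broader claim. Your statement about detectable size stands on the gels.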